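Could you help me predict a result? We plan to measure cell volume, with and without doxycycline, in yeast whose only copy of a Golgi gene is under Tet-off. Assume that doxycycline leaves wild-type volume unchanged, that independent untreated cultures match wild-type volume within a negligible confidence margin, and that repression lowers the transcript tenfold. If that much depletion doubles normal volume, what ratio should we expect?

Expecting doxycycline itself to change cell size would be reasonable, but your unaffected wild type disposes of that.

Your reference is also engineered, and a reference that already carries part of a defect conceals that part. Promoter-replacement strains can do this by being enlarged before repression, despite normal RNA and growth. For that to shrink your ratio, however, untreated cells must be larger than wild type. You specify that they match closely, across independent cultures, in the very trait you will measure.

Dividing by the untreated volume is therefore equivalent to dividing by the normal volume. Split each culture, treat one half, size both together, and expect a ratio of about two.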